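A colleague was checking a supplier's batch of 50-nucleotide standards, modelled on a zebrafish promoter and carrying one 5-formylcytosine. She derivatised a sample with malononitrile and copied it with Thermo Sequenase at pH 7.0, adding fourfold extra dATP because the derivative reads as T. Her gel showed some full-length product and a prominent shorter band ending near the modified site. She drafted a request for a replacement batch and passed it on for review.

This gel does not justify rejecting the batch. At neutral pH the enzyme can place A or G opposite the adduct, and it pauses after placing A. Her supplement therefore encourages a short band even on intact DNA.

She should reverse the bias, repeating the extension with dATP at 37.5 µM, dGTP at 150 µM and the other two nucleotides at 75 µM each, for two hours at 60 °C. Experience with this recipe is limited, so her original mix belongs alongside it. A shift towards full-length product would implicate pausing, even if some short product remains.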